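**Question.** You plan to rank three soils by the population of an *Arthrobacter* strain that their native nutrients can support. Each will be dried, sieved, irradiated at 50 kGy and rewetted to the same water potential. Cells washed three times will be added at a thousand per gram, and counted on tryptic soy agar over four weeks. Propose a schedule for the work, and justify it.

**Model answer.** Nutrient carryover from the starter culture is the obvious worry, but a small, thoroughly washed inoculum makes it negligible.

The weaker assumption is that a treatment intended to stop something stops all of it. Whatever persists is merged into any measurement unable to distinguish it. Thus a mutant chloride channel's supposedly disabled slow gate still closes, and its brief closures are mistaken for those of the fast gate.

Here, colonies from irradiation survivors would be mistaken for *Arthrobacter*. Initially undetectable, they could dominate by week four, so the least sterile soil might be ranked the most supportive.

The schedule must allow for 50 kGy failing to sterilize, since dried soil sometimes retains viable *Deinococcus*. Reserve several preliminary weeks to incubate and plate each rewetted soil, holding plates at least seven days. If any yields growth, autoclave all three alike within days of inoculation, and retest. Sample inoculated and replicate uninoculated vessels together on days 0, 3, 7, 14 and 28, and confirm colony identity before ranking.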